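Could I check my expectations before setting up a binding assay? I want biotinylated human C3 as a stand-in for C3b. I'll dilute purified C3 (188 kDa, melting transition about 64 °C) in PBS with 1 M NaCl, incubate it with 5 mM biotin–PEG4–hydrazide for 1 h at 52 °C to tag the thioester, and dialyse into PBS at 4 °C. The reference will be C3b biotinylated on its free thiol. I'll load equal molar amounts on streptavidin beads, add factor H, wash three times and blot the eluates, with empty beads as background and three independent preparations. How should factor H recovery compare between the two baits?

The comparison depends on what C3 becomes once its thioester is opened. Attack by a small nucleophile such as a hydrazide triggers much the same rearrangement as hydrolysis, giving a C3b-like protein that retains its C3a domain but exposes the factor H binding surface. The biotin ends up on the thioester glutamine, only three residues from the cysteine labelled in the reference, so both baits should sit on the beads in similar orientations.

The main question is whether the heating unfolds the protein instead. The incubation is about 12 °C below the stated transition, and for a cooperative transition that margin leaves only a small fraction unfolded at any moment. Irreversible aggregation can accumulate below the melting point, but it would have to consume roughly half the bait to change a blot comparison convincingly. That is unlikely in one hour, and 1 M NaCl is not a denaturant. The warmth should mainly speed access to the thioester. Any aggregate can be spun out after dialysis, before the concentration is measured.

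Equal input might also give unequal bead loading, because water competes for the thioester and hydrolysed C3 carries no tag. Leftover reagent, initially in roughly a thousandfold excess if C3 is near 1 mg/ml, could also occupy streptavidin. Several dialysis changes deal with the free biotin, and untagged protein washes away before factor H is added. Staining the captured bait will show any remaining difference, using the 75 kDa β chain common to both proteins.

Factor H recovery should therefore be broadly comparable between the two baits, and clearly above the empty beads. The tagged C3 may recover somewhat less, since it is C3b-like without being identical, but it should serve as a stand-in in this assay. Brief, identically timed washes will help preserve the roughly micromolar interaction.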